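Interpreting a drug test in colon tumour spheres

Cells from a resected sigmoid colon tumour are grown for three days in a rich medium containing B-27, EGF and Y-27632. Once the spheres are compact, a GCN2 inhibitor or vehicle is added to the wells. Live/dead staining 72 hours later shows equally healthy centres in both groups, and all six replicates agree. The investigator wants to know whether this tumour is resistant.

Repeat drug and vehicle with Y-27632 retained and washed out, comparing core death at 72 hours against each matching vehicle. This supplement can abolish killing in every replicate, so sensitivity remains undetermined. Drug-induced death only after washout indicates masking. Evidence is thin and laboratories' results are mixed, so check your own cultures.

Compact spheres starve their own cores even in rich medium, but killing appears to need functional TP53, so establish its status. Verify drug activity by blockade of starvation-induced ATF4. Keep glutamine restriction exploratory, since inhibition may kill or protect glutamine-starved cells.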